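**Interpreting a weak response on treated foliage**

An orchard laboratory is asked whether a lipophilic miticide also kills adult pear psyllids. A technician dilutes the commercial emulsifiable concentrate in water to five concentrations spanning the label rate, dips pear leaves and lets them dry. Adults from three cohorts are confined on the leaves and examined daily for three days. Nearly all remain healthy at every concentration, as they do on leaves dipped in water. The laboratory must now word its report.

Counts like these arise from two processes in sequence: a residue must pass from leaf to insect, and it must then do harm. Low mortality can reflect failure at either stage. When an unformulated lipophilic compound is applied in solvent or water without surfactant, poor delivery can conceal real toxicity. Such a test should be repeated with 0.01% Tween-80 in treatments and controls before the compound is judged.

Here, however, the leaves were dipped in a commercial emulsifiable concentrate. It already contains surfactants, and the question concerns the product as sold. There is no reason to repeat the work with Tween-80, and the ordinary interpretation stands.

Confirm that control mortality is under 10%. For each concentration and day, calculate corrected mortality as (T − C)/(1 − C), where T and C are the proportions dead on treated and control leaves. Tabulate intoxicated insects separately. Do not estimate an LC50 from responses that never approach half. Report the formulation and concentrations, and conclude that dried residues had little effect on adults within 72 hours.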